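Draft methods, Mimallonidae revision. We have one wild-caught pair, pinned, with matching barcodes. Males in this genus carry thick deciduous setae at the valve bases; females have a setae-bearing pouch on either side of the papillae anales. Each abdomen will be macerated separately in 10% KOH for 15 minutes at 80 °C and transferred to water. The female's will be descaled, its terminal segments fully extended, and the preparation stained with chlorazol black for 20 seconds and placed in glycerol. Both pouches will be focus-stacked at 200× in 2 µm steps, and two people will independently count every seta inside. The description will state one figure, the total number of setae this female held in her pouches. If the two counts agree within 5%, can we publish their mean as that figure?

Agreement between two counters shows that the images can be read reproducibly. Overlapping setae could mislead both, but 2 µm steps through cleared tissue should resolve thick setae adequately. Fifteen minutes in hot KOH should not dissolve sclerotized setae, and brief staining should not obscure them. Separate maceration prevents transfer between the abdomens in the bath, while matching barcodes support the pairing.

The harder issue is whether everything originally in the pouches reaches the microscope. Routine genitalia preparation is meant to preserve attached cuticle while clearing away loose material, so it suits setae fixed in sockets. Here, the males carry setae that detach, positioned where they could contact the female's terminalia during mating, and this wild-caught female may well have mated. Some or all of her pouch setae could therefore be loose male setae. That origin is an inference, but the anatomy makes it a substantial risk.

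If they are loose, maceration, transfer and descaling could remove them, and fully extending the terminal segments could open or empty the pouches. Both observers could then agree perfectly on a depleted remainder. Counting empty sockets would not recover the loss, because transferred setae would have no sockets in the female. With only one specimen, there is also no second attempt.

The mean should therefore not be published as her total on the strength of 5% agreement. Confidence in that judgment is high, although actual loss is uncertain. Photograph the pouches before maceration and again before descaling or extension, comparing the contents with the male's setae and checking for attachment. Retain and search every bath and rinse, counting any matching loose setae separately. Unless those observations support complete retention or recovery, publish the figure as the number remaining in the pouches after preparation, a minimum for what she held.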